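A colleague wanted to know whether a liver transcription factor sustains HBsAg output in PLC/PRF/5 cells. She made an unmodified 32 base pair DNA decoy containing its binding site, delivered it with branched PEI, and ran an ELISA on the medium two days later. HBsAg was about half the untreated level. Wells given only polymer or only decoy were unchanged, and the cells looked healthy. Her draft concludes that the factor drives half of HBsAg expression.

The conclusion does not yet follow. Her controls test each ingredient separately, but short DNA and branched PEI together have an activity that neither has alone. Even unrelated duplexes can cut HBsAg secretion by around half in healthy hepatoma cells, which could account for her whole result.

The essential addition is a 32 base pair unmodified duplex lacking the binding site, complexed at the same dose and PEI-to-DNA mass ratio. An empty plasmid will not serve, because plasmid complexes lack this activity. She should titrate both duplexes together and calculate the site-dependent effect as 1 − (decoy signal/control duplex signal). Since that treats the effects as multiplicative, she should also show each against untreated cells. Simply using less DNA may not remove the background.

A decoy that blocks transcription should also lower HBsAg RNA relative to the control duplex, and should work with a different reagent whose delivery she has verified by fluorescence. The background is known mainly from one cell line, so she must measure its size in hers. If both duplexes suppress equally, the experiment shows no role for the factor.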